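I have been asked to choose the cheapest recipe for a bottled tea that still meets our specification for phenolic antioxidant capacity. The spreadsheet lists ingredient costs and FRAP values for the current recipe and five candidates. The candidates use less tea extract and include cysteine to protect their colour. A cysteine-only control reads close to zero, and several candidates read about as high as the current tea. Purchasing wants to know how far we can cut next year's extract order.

Ordinarily I would subtract the control and pick the cheapest passing recipe, but that would count assay bias as tea phenolics. Cysteine can be almost invisible alone in FRAP yet double a phenol's signal at twofold molar excess, with some pairs nearing fivefold. The recipes with least extract are probably flattered most. I cannot rescue the spreadsheet by allowing one or two recycling electrons per cysteine, since that tends to remove too little.

The order therefore has to wait for new measurements. I will add 2.5 moles of mercury(II) acetate per mole of cysteine to laboratory aliquots before the FRAP reagent. It is highly toxic, so this means working away from food and collecting hazardous waste. The solutions must stay clear, the blank must be unchanged, and masked extract plus cysteine should match extract alone within about 10%. That check matters because behaviour with a few pure compounds may not carry over to tea.

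Only recipes that pass after masking will be costed. If anyone wants total capacity too, I will use unmasked CUPRAC, where the contributions add.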